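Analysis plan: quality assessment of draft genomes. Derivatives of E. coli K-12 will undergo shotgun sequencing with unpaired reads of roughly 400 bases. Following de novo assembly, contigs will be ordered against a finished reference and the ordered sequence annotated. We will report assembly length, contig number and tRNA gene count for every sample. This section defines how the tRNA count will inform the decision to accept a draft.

A quick comparison with the reference's 86 tRNA genes would wrongly fail sound drafts, which retain only about half. Tandem arrays that break contigs tend to be lost whole, along with most tRNAs in rRNA operons, so discounting duplicates alone is insufficient. We will expect about 46 genes and provisionally accept 39–53. As this window is unvalidated, we will recentre it on the median of trusted, identically processed assemblies. Outliers will be aligned to the reference. Low counts will not trigger additional coverage, because equally short reads cannot bridge these repeats.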